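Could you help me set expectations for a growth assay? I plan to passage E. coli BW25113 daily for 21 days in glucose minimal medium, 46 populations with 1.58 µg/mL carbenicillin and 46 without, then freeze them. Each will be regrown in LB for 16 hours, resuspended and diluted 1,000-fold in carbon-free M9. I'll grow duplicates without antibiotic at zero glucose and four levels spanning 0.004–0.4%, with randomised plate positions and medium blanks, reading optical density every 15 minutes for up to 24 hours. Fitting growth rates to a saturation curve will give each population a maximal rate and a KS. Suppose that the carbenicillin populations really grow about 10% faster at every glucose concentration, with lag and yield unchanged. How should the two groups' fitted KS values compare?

Sparse glucose levels could bias KS. The lowest, 0.004%, is about 220 µM, whereas the true KS of E. coli is roughly 1–10 µM, so every sugar-containing well starts near saturation. KS will be poorly determined. However, multiplying all rates by 1.1 multiplies the fitted maximum by 1.1 and leaves the best-fitting KS unchanged, whatever the spacing. Sparse sampling alone cannot separate the groups.

Glucose exhaustion could break that proportionality. The lowest level supports roughly 0.04 OD units, against an inoculum near 0.004. This allows three to four doublings, or about four hours of growth. A fitting window extending into the plateau would hide the faster group's advantage there and inflate its KS. However, four hours provides about 16 readings, and the faster cultures finish only some 20 minutes earlier, so a window within active growth is feasible. With equal yields, both groups cross the same density range and should suffer similar low-signal bias.

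The fitted KS values should therefore be about equal, with maximal rates about 10% higher in the carbenicillin populations. Rates should be fitted to blank-corrected readings before the plateau, and KS reported as an apparent value rather than a measurement of glucose affinity.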